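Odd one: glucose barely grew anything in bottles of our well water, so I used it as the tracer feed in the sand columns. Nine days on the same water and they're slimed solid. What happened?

Most likely your well water is short of phosphorus or nitrogen. A bottle holds one small ration, so growth soon stops. A column gets fresh supplies continuously while attached cells stay put, and cells with surplus glucose turn much of it into slime.

There are two other candidates. The sand may have supplied the nutrients and a much bigger inoculum, or the bottles may have run out of oxygen if they were sealed and full.

To sort it out and recover:

1. Set up loosely capped, part-filled bottles of glucose well water with no addition, phosphate (1 mg P/L), ammonium (5 mg N/L), both, or a spoonful of unused sand. Compare ATP or turbidity after three to five days. A nutrient response identifies the shortage, growth with sand implicates the sand, and growth with no addition points to oxygen.
2. Open a column. Slime concentrated at the inlet fits growth on nutrients arriving in the feed.
3. Repack with clean sand, and bleach and thoroughly rinse the tubing and reservoir. Backwashing rarely restores the original flow properties.
4. Switch to bromide at about 50 mg/L, or a salt pulse followed by conductivity. Glucose gets consumed, so treat those breakthrough curves as unreliable.

If you must use glucose, give short pulses from a sterile stock and flush between them.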